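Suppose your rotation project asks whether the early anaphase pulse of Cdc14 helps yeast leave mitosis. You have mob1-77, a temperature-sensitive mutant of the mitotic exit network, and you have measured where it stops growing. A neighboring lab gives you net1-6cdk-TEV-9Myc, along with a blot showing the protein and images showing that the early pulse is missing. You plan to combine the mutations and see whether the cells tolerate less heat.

Before you mate anything, read that genotype to its end. This protein has been changed twice, by substitutions and by a tag. The tagged version reportedly makes cdc15-2 and dbf2-2 sicker. The untagged version suppresses both, and mob1-77 too. You might propose tagged wild-type Net1 as a control, but if the tag matters only on the mutant protein, that control looks perfectly healthy.

So treat the gift as a DNA donor. Amplify the substitutions without the tag, put a counterselectable cassette into native NET1, and replace it with your fragment. Sequence the whole gene, including the stop codon, because recombination can leave sites behind. Confirm that early release is still blocked.

Now cross, germinate at 23°C, and spot tenfold dilutions of several doubles beside their siblings, below and above the growth limit. Check that mob1-77 alone remains temperature-sensitive, since W303 can carry a dominant suppressor.

Nobody knows why the reversal happens, and the evidence involves one allele and some unpublished work. To test it yourself, compare wild type and mutant, each tagged and untagged.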